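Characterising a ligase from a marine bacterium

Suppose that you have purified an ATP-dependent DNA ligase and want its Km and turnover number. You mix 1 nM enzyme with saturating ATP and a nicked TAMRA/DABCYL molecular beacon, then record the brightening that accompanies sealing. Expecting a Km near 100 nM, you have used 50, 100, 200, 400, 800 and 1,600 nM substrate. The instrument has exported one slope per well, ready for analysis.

Open the raw traces first. Concentrated beacon can respond late, making rates fall while ligation continues unimpaired. Fitting such wells tends to underestimate both constants, and adding an inhibition term assigns a reporter fault to the enzyme. Suspect trouble above about 300 nM, although this figure has little evidence behind it and your own traces must set the limit.

Only three of your concentrations lie below that level. Repeat with triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM, treating higher wells as diagnostics. Place the cutoff comfortably beneath any lag or downturn.

Verify a downturn on a urea gel, using matched, briefly incubated reactions with end-labelled substrate lacking quencher. Multiply fraction ligated by substrate concentration, and entertain inhibition only if this amount also declines. Retain high wells that are lag-free and agree with the gel.

Divide accepted slopes by the difference between sealed and nicked calibration slopes. Fit v = Vmax[S]/(Km + [S]), calculate kcat = Vmax/[E], and report exclusions. Expect modest precision, because twice Km delivers only two-thirds of Vmax.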